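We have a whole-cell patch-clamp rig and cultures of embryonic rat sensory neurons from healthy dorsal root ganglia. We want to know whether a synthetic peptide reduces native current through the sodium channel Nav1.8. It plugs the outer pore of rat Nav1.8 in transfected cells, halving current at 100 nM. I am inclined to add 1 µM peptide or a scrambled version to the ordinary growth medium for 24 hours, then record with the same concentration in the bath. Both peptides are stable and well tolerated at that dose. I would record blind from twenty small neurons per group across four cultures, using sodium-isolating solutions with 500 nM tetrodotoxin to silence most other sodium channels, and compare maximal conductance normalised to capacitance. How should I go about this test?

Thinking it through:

With half-block at 100 nM and simple one-site binding, 1 µM peptide should block ten channels in eleven, leaving about 9% of the Nav1.8 current. That is a large effect, so I want to know whether anything between dosing and recording could erase it.

Some peptide might stick to plastic or proteins in the growth medium, and a reversible blocker would wash off when the cells are transferred. But the peptide is stable, and the recording bath supplies the full concentration again. Its site faces outward, so it need not enter the cell and will not be lost by dialysis into the pipette. Delivery looks secure.

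During 24 hours of block, neurons might compensate by putting more channels on the surface. They would need roughly eleven times as many to hide the effect, and even a doubling would leave only 18% of control current. Channel removal could instead add to the reduction, but the question is whether native current falls, and that would still answer it.

Other currents will accompany Nav1.8 through the tetrodotoxin, namely Nav1.9 and, in embryonic neurons, some Nav1.5. These could dilute the effect, although Nav1.8 usually supplies most of the large, slowly inactivating resistant current in small sensory neurons. Even if other channels contributed a third of the measured conductance, the total would still fall by about 60%.

Expression also varies between embryonic cells, and capacitance corrects only for size. If the standard deviation were 60% of the control mean in both groups, twenty cells each would give a standard error for the difference of about 19%. The diluted effect would still be around three times that. Blind recording across four cultures guards against selective sampling and one unusual preparation, while the scrambled peptide controls for general effects of exposure.

None of these concerns seems likely to change the answer, and I am fairly sure the design would detect the expected block. Run the experiment as you have described it.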